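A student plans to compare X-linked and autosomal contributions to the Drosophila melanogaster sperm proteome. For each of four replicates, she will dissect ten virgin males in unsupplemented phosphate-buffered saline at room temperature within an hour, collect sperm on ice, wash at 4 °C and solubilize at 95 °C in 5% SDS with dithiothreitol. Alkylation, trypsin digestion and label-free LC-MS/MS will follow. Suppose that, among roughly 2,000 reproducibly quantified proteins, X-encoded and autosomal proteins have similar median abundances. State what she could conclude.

I start with what the instrument measures, which is the intensity of tryptic peptides from the washed sperm. Could proteases distort that during an hour without inhibitors? Some clipping is possible, but the sperm are largely intact, much of their protein is packed into stable structures, and the cold washes and hot SDS limit further activity. A protein that has been cut once still yields most of its usual peptides. To conceal a real chromosomal difference, degradation would have to shift hundreds of proteins preferentially according to where their genes lie. I see no plausible reason for a bias of that size. Differences in peptide ionization should likewise mostly average out, provided she uses an abundance measure adjusted for protein size.

Next I ask what she would see if the X really contributed less. Its proteins might be shifted downward, but some might instead be absent or fall below detection, leaving the survivors with an ordinary median. That matters for how she words the conclusion, because the median describes only proteins that made the list. She can examine representation separately by comparing the X-encoded fraction of her list with the X-linked fraction of protein-coding genes, roughly 15%, and preferably also with that of testis-expressed genes. With likely a few hundred X-encoded proteins, she should have enough to reveal a substantial shift among those quantified.

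I think she could conclude that, among reproducibly quantified sperm proteins, those encoded on the X are typically about as abundant as autosomal ones, with a confidence interval on the median ratio showing how large a difference remains possible. That would not establish equal numbers of genes or equal total protein contributions. Nor would it prove dosage compensation or exclude meiotic X inactivation, since earlier transcription, stored messages and selective protein retention all shape the mature sperm.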